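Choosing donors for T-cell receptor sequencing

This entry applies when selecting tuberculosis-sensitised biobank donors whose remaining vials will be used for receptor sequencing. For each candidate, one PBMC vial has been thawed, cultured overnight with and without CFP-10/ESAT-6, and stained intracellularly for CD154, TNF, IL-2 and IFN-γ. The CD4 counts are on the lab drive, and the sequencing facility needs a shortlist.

Shortlisting by background-subtracted CD154 is customary, but can waste vials on unsensitised donors because noise and non-specific activation remain.

1. Count CD4 cells expressing IFN-γ, TNF or IL-2, since these track sensitisation better.
2. Test stimulated against unstimulated counts with MIMOSA, accepting a false discovery rate up to 0.01, to limit chance calls.
3. Also demand at least threefold background, because trivial rises can be significant.
4. Confirm that calls separate local donors by interferon-gamma release assay status, since CD154 findings are sparse and inconsistent across labs.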